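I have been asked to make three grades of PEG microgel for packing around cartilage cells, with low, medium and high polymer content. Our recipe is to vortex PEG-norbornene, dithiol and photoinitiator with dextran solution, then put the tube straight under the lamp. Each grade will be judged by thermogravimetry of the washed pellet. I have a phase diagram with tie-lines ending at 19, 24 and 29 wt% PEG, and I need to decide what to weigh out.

Pellets from freshly vortexed mixtures follow overall PEG concentration, apparently because mixing partly homogenizes the phases. My three endpoints describe equilibrium, so at equal overall PEG they could give me one grade three times. I will instead weigh out 2.3, 3.7 and 5.2% overall PEG, spaced widely because the response is less than proportional, with enough dextran to stay well inside the two-phase region. I must cure promptly, since long waits raise polymer content. Then I will fit pellet content = a + b × overall PEG and interpolate. The evidence is narrow, so I will repeat one concentration on another tie-line, expecting a similar pellet.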